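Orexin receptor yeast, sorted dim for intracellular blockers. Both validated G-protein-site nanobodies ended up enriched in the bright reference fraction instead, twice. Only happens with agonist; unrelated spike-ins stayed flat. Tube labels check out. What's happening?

My first suspect is that the nanobodies really increase signaling by acting as chaperones. Human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can get enough extra receptor there to outweigh its competition with G protein. That would brighten cells only with agonist and spare unrelated spike-ins, so your dim gate may be discarding the best binders. Other receptor and nanobody pairs do inhibit, so confirm the direction for yours.

Also rule out two alternatives:

- Agonist arrests or stresses responding yeast, so partly protected cells can become overrepresented even in the bright fraction, especially with intact FAR1, long stimulation or regrowth. Compare both gates with unsorted cells taken after agonist treatment. If that explains it, shorten stimulation to about four hours, sequence directly and use a far1 deletion.
- The readout may run opposite to your assumption. Confirm that agonist brightens empty-vector cells, particularly if the circuit uses a repressor or you gate on a ratio.

The quickest test is to run each nanobody and an irrelevant control as separate cultures, with an agonist dose response, recording fluorescence and cell counts and gating for size and singlets. Dimmer cells that grow better point to selection bias. A higher maximum with unchanged baseline fits chaperoning, which you can check by measuring surface receptor. A lower EC50 alone suggests increased agonist affinity.

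Keep both fractions. If the controls are brighter, collect the bright tail with agonist, counter-sort for normal baseline without it, and retest in fresh transformants. Brightness doesn't establish blocking, so rank candidates in a mammalian IP1 assay. To favor inhibition in yeast, try a stronger nanobody promoter induced just before stimulation, and confirm that the controls turn dim before sorting that way again.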